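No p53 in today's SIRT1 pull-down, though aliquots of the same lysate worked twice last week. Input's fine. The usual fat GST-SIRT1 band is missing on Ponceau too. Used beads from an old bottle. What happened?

The old beads most likely failed to capture your GST-SIRT1. With no bait on the Ponceau, there was nothing to bring p53 down, and your lysate is probably fine.

- The resin may have deteriorated, or the bottle may hold a different resin altogether. Check the label, and switch to last week's bottle or a fresh one.
- You may have had very few beads, from poorly resuspended slurry or loss during washes. Look for about 20 µl of packed bed at the start and end.
- Less likely, the bait aliquot was degraded or left out. Run a little directly on a gel, and thaw another if it looks poor.

To confirm, incubate about 5 µg of bait with each of the old and known good beads for 30 minutes, wash, and run the starting protein, unbound fractions and beads on a Coomassie gel. If bait stays unbound only with the old beads, throw that bottle out. If the starting protein is missing or neither resin binds it, replace the bait and make fresh buffer. If you saved today's supernatant from loading the beads, just run that, as a strong bait band would show that it never bound.

Then repeat as you did last week, checking a little of the loaded resin before spending another lysate aliquot.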